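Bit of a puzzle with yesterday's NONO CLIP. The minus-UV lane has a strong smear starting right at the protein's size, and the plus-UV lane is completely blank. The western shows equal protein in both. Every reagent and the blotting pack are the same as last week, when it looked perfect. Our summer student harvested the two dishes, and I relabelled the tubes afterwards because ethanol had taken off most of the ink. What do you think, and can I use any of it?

The two samples were almost certainly swapped, most likely at relabelling. A smear rising from NONO's size in one lane and nothing in the other is just what a good experiment looks like, with the names reversed. The student could also have mixed up the dishes, or the lanes could have been loaded or viewed in reverse. Failed crosslinking would give two blank lanes, and UV-independent background should appear in both, given the equal protein.

First check the membrane orientation against the ladder, look for surviving ink, and ask the student which dish was irradiated and how the tubes were ordered. If you have lysate left, repeat a small IP and labelling from each tube, ideally beside a known crosslinked sample from last week. If the smear follows the tube marked minus-UV, the mix-up happened at or before those tubes. If it comes back the right way round, it happened later in the IP or loading. Include a high-RNase aliquot, which should collapse the smear to a band just above NONO and confirm that it is RNA attached to the protein.

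You can probably use the material. If this was a pilot or a check of conditions, it tells you the prep is still working. If you were going on to libraries, keep the membrane or excised pieces at −80°C, or carry both samples forward under neutral names, recording the suspected swap. The smear-positive sample should give a much more complex library with crosslink-associated truncations. I wouldn't simply reverse the labels for a figure or count it as a UV control in a paper, because you'd be assigning identity from the result you expected.

For that, repeat with two fresh dishes, which is also the simplest course if the cells are easy to grow. Mark the dish bases before irradiation, and use ethanol-resistant labels on both lid and side, with a different tube colour for minus-UV.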